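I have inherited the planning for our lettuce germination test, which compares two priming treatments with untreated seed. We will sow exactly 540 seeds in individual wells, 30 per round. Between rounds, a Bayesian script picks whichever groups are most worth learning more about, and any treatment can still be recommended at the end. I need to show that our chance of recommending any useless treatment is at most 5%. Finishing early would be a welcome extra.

My fixed total won't protect me, because dropping groups by expected loss can raise false positives even with one unchanged final decision. Probably a lucky group gets set aside and its estimate never comes back down, though that explanation is untested.

I'll first confirm that a single sowing of 540 has error to spare. Then I'll simulate dropping with identical germination rates, adding 30 seeds to the opening round until familywise error meets 5%. Only after checking power will I tune a stopping threshold, and I'll validate everything on fresh simulations.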